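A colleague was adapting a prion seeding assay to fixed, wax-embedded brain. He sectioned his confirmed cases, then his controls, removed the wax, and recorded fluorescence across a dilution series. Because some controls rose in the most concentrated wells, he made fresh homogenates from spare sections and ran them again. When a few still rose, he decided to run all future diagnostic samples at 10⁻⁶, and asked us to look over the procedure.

Signals like these arise in two ways. Dewaxed brain supports amplification at 10⁻² and 10⁻³, where some laboratories also see random reactions in negatives. Separately, a microtome can deposit prions from one block onto the next. Random events tend to drop out on repetition, but his spare sections could hold the same contamination as the first ones. Diluting until everything is quiet may hide a cutting problem and sacrifice weak cases.

He should first resample the controls, using two new blades per block, one to strip the exposed face and one to collect tissue. Only then should he compare dozens of matched negatives with strong and weak positives across 10⁻² to 10⁻⁸, and commit to whichever dilution separates them best. A sensible starting point is 10⁻⁴ tissue, made by diluting 10% homogenate 1:1,000.

At that dilution, his cutoff for a sample's average maximum fluorescence should be the negative mean plus five standard deviations, with at least two of four wells rising. Independent known specimens should confirm these choices before diagnostic use.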